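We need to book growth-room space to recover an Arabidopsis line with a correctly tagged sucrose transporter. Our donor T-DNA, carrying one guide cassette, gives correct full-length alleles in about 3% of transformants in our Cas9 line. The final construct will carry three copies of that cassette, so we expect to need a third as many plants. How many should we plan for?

Booking a third of the space could leave you without a line. If each plant is precise with probability p, all N fail with probability about exp(−Np), so 95% success requires N ≈ 3/p. Tripling an already efficient guide may add no cutting and can lower p severalfold, raising N while junction PCR still looks healthy. Keep one cassette and book 3/0.03 = 100 transformants. Evidence is limited and labs disagree, so check any larger construct alongside the original, counting only correct full-length alleles amplified from outside both arms.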